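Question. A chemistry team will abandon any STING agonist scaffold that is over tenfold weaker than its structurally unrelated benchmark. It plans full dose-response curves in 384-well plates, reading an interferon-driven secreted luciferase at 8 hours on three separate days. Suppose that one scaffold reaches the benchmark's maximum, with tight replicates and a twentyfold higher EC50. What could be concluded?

Model answer. Dissimilar candidates are being judged under a single condition, which underrates any that perform best elsewhere. Newborn mouse pituitary cells, for example, form few organoids in adult medium, possibly because they already make several of its supplements.

Here the condition is an early readout, which would penalise a slow scaffold and could get a useful series discarded. The scaffold would be twentyfold weaker at 8 hours, and nothing more follows.

Potency ratios can change greatly with readout time, however clean the curves. Before deciding, the team should obtain full curves at 8 and 24 hours, adding times if the gap changes. It should also compare the onset of STING phosphorylation at each compound's EC80, and specify the time at which its cutoff applies.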